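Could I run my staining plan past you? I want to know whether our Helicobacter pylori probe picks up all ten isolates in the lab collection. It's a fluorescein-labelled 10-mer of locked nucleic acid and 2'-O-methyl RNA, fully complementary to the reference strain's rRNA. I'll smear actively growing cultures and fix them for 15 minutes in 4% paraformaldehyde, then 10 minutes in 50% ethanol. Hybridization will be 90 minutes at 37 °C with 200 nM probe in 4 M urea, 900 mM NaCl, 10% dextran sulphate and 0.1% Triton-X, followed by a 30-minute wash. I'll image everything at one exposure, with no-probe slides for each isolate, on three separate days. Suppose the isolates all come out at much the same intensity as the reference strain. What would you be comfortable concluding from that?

Let's start with what has to happen for a cell to light up. The probe must get through the fixed envelope, find its rRNA site and stay there through the wash. Ten bases sounds short, but locked nucleic acid and 2'-O-methyl residues bind RNA tightly, and the high salt supports pairing while urea supplies stringency. Actively growing cells should offer plenty of ribosomes, and the no-probe slides tell us how much of the glow is autofluorescence.

Could we be seeing probe that is merely stuck to the cells? The no-probe slides can't test that. To change our answer, though, sticking would have to supply most of the signal in every isolate. We have a small, negatively charged probe with a fairly hydrophilic dye, used at 200 nM with detergent and urea, then washed for half an hour. With an abundant, perfectly matched target in the reference strain, hybridization is much the likelier source. A scrambled probe with the same chemistry would be a cheap confirmation.

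Could an isolate carry a mismatch and still look equally bright? One mismatch usually costs a short locked probe a lot of stability, although a terminal mismatch or a G–U pair might be tolerated. We also expect rRNA to vary little within a species. Even if a variant did stain, the probe would still have picked it up, which is what we're asking. We just couldn't infer identical sequences from equal brightness.

So, provided the signals are clearly above the no-probe slides and below camera saturation, we can comfortably conclude that the probe detects all ten isolates about as well as the reference strain, in actively growing cultures under this protocol. The plan is suitable as it stands. Claims about specificity for H. pylori would need non-target species, and detection in biopsies or of coccoid cells would need its own test.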